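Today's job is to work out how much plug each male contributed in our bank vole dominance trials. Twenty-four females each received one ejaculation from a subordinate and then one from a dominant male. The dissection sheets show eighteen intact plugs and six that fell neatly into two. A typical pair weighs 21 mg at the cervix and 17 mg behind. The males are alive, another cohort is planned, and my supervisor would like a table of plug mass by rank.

My first impulse is to give the subordinate 21 mg and the dominant 17 mg. But a neat break does not tell me where one ejaculate ends. In this species, the cervical piece can contain both males' protein, so some of that 21 mg may be the dominant's. Since dominants always went second, I would bias the comparison against them. I also cannot tell how much of the subordinate's plug was dislodged.

I will therefore record the positions, the two weights and the 38 mg total, and enter both males as missing. The same goes for all six cases, and I will report that count. They stay in the retention analysis as unconfirmed.

For the table, I will rest all the males for at least a week and weigh a plug from each after a single mating. My fallback is seminal vesicle mass, if I can show that it predicts single-male plug mass in our voles.

The eighteen intact plugs are probably the dominants', but some could be fused. To confirm origins in the next cohort, I will feed one male per pair a diet with half its lysine carbon-13 labelled for at least 40 days, and give his rival the matched unlabelled diet. I will sample both ends of intact plugs and both halves of every separate piece, digest with trypsin, and run mass spectrometry.

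I need an abundant plug peptide with one lysine that appears in every sample. From its heavy and light peak areas, the labelled male's share is H / [r(H + L)], where r is the heavy fraction in his own protein. I will use single matings to confirm that r is about 0.5, and check that other plug peptides give similar shares.

Even then, I cannot multiply a local share by total mass, because composition can vary along a plug. The table will still come from single matings.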